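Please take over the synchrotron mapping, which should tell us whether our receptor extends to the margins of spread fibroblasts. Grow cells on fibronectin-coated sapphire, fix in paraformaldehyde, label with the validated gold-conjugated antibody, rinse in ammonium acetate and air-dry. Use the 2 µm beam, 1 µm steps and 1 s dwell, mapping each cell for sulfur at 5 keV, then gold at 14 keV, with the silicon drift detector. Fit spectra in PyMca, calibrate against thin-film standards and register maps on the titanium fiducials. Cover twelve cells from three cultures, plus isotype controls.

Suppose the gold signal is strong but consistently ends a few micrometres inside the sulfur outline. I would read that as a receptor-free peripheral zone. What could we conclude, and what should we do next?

Overlaying two X-ray maps assumes that the specimen stays the same between scans. That is usually safe for minerals and metals, but we have a thin film of dried protein, and we always map sulfur first. At 5 keV it absorbs much more strongly than at 14 keV. Assuming ten billion photons per second, our dwell and overlapping steps give a rough dose of tens of millions of grays, enough to risk mass loss and shrinkage, although results on whether fixed, dried cells shrink in such scans differ between laboratories.

The margin could therefore be recorded in sulfur, then retract or curl, carrying its gold inward before the second map. Fixation and attachment to fibronectin may restrain movement, but they do not prevent bond breakage. The titanium fiducials sit on the sapphire, so they would align perfectly even if the cell shrank. Twelve cells would repeat the same artefact, and isotype controls would not reveal it. Strong gold is no reassurance, because the metal survives damage to its support.

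Other explanations look weaker. Air-drying precedes both scans, so it should move both outlines together. A thin margin might hold too little gold to detect, but thinness also weakens sulfur, and a uniform surface receptor should lose less signal than bulk protein does. Gold M emission lies near the sulfur line, but that overlap cannot create sulfur where gold is absent. Registration error would produce a lopsided offset rather than a rim. The 2 µm beam limits how precisely we can measure the gap, although it blurs both edges.

For now, we can conclude only that gold in the second scan ends inside sulfur in the first. I am unsure whether shrinkage explains the whole gap, but confident that the risk prevents calling it receptor-free. I would make one change, mapping fresh cells for gold, then sulfur, then gold again. If the gold boundary moves inward, beam damage is the likely explanation. If it starts inside the sulfur outline and stays put, a receptor-poor margin becomes credible.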